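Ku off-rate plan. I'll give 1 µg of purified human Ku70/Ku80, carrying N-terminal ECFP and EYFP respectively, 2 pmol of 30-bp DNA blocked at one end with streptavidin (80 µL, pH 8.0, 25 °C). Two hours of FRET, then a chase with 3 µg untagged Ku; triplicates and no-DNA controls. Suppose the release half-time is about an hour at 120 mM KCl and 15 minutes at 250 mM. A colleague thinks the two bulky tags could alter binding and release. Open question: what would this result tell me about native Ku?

Let's imagine our conclusion about native Ku proves wrong despite tidy triplicates and flat no-DNA traces. Those controls cannot see whether the tags change release. However, Ku holds DNA in a preformed ring built from the subunits' central regions, and N-terminal fusions lie outside that channel and are generally tolerated. The tags might shift the absolute rate, but to invent our fourfold salt effect they would have to act very differently at the two concentrations. That's unlikely when salt screening of Ku's backbone contacts already explains it. EYFP's chloride sensitivity is weak at pH 8 and would change the amplitude, leaving the half-time essentially alone.

Next we work back to the chase. We have roughly 5 pmol of tagged Ku, 20 pmol of competitor and 2 pmol of DNA, so some tagged Ku will rebind. With equally active proteins, that leaves about a fifth of the occupancy tagged at equilibrium and shifts the observed rate by only about 10%. We should therefore fit a free plateau.

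The less visible possibility is a second Ku loading behind the first and blocking its only exit. Ku covers about 14 bp, so 30 bp is a tight fit for two, particularly beside streptavidin. Trapping is possible and would lengthen the apparent lifetime, but we'd expect slower release with more competitor, and perhaps a slow second phase. Repeating with threefold more chase would test that cheaply.

We'd read the result as showing that Ku forms a long-lived, salt-sensitive complex, with apparent off-rates of about 0.012 per minute at 120 mM and 0.046 at 250 mM. Native Ku very likely shares that trend and rough timescale on this substrate, although residence in cells also depends on partners and active removal. If we need exact native rates, we can chase untagged Ku off labelled DNA and follow it by gel shift.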